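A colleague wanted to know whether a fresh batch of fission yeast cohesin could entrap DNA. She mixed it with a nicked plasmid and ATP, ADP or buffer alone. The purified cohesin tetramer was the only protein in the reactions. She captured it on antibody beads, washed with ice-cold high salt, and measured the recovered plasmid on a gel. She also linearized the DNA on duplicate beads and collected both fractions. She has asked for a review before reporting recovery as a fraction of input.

Circular DNA survives a cold salt wash whenever protein stays closed around it, whether or not that enclosure is cohesin's main ring. This becomes a problem when cohesin and its loader bind nucleotide but cannot hydrolyze it. DNA then sits in a channel between the loader and Smc3, and it escapes on linearization just as fully loaded DNA does. Such reactions need an hour in high salt at 32°C to clear the intermediate before loading is scored.

Her reactions contain no loader, however. One wall of that channel is missing, so the intermediate cannot form in any of her tubes, and there is no reason to add a warm incubation to remove it. Her cold washes suit the question.

She should go ahead and divide recovered plasmid by input, allowing for the fraction of each run on the gel, and compare the result with the buffer-only background. If linearization moves the DNA into the supernatant while cohesin remains on the beads, she can report topological entrapment by this batch.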